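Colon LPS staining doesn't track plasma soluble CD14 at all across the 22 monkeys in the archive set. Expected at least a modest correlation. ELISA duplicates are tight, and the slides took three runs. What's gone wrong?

Possibly nothing. Soluble CD14 reflects systemic monocyte activation and liver production, so it needn't track local LPS. With 22 animals, an observed correlation of zero also has a confidence interval of roughly ±0.4. I'd check three things:

1. Staining batch is the likeliest technical cause. Plot scores by run, and if they shift, restain a few animals from each together.
2. Luminal bacteria can swamp tissue signal. Inspect the highest scorers and rescore lamina propria only.
3. Archive samples may be mismatched. Confirm that plasma and tissue dates agree, and compare fixation and thaw histories, which tight duplicates won't reveal.

If the archive mixes species, plot each separately. Healthy African green monkeys can have abundant colonic LPS with little systemic spread, which could blur a pooled correlation.

If those hold up, report Spearman's correlation with its interval. LPS staining in mesenteric node or liver would better test whether bacterial products are spreading beyond the gut.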